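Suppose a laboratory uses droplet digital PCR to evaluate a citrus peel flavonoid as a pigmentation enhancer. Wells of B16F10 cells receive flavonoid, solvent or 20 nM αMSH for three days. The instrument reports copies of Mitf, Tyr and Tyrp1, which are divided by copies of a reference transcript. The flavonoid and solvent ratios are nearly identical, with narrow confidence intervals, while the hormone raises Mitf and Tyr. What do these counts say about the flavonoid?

Begin with a simplified model of where the counts come from. Write normalized expression as R = B + D + f(gS). Here B is baseline, D is direct induction by the compound, S is the αMSH supplied, and g is the compound's amplification of it, equal to 1 for solvent. The response f is negligible for small inputs, then climbs and saturates.

Keratinocytes provide S in skin. In monoculture S is approximately zero, so R = B + D whatever the value of g. Flat counts therefore show that D is small, and no gain in precision can reveal g. The positive control shows only that a large S produces a response.

At saturation, g disappears again. The informative S lies just below the point where f starts climbing, and the procedure follows from this.

1. Locate that point with 0.02 to 20 nM αMSH. Select the highest dose leaving transcripts, tyrosinase and melanin at resting levels, provisionally 0.2 nM.
2. Prepare solvent (V), compound (C), low αMSH (P) and both together (CP), in replicate at several non-toxic compound doses. Retain the 20 nM control and match solvent throughout.
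3. Add the agents simultaneously in phenol red-free medium and isolate RNA after 72 hours. Require the control to raise Mitf and Tyr, and reduce the low dose if P exceeds V.
4. Calculate R(C)/R(V) for direct induction and R(CP)/R(P) for the primed effect. If only the latter exceeds 1, the compound is a potentiator.
5. Test I = log₂[R(CP)/R(P)] − log₂[R(C)/R(V)] as the interaction in a two-way ANOVA on log₂R, the counterpart of −ΔCt.
6. Corroborate dose-dependent effects under priming with L-DOPA oxidation (475 nm) and both retained and released melanin (405 nm), corrected for compound blanks and expressed per unit protein.

Experimental backing for this reasoning is slight and limited to transcripts in one mouse line. Adding unprimed wells to step 6 checks whether pigment follows the same pattern, although neither outcome establishes an effect in people.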